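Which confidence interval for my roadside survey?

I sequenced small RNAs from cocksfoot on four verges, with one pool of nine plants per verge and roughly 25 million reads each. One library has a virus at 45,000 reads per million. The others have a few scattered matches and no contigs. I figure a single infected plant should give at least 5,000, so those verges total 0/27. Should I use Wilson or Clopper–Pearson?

Best answer: Neither yet, because you haven't observed 0/27. Your 5,000 assumes that infected plants on every verge make comparable amounts of viral small RNA. That output depends on how much virus is present and how actively the plant silences it. Similarly infected pools of one species can differ a thousandfold, so all 27 could be infected.

Go back to your saved extracts. Run RT-PCR on all four pools, with primers checked against your contigs and with positive and negative controls. Sequence the products, since host sequences can give convincing bands, and re-extract any surprises. Wherever a pool amplifies, test its nine plants separately. Either interval will then do for positives divided by plants tested.

Don't discard those scattered matches, either. Sparse reads with mixed lengths or a 24-nucleotide peak can come from RT-PCR-positive pools. Evidence on how often sequencing misses infections is limited, but your paired results will show whether it happened here.

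If RT-PCR is impossible, write "not detected by small RNA sequencing; number infected undetermined." Your strong verge has at least one infected plant.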